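When do high standards make data worse?

One occasion is in timing molecular motors by the beads they spin. Accepting only beads that draw handsome circles excludes many working motors with smudged tracks, and can make the population seem slower than it is.

Another is in screening mutant flies for a visibly shortened stretch of DNA. A fly can pass as normal while lacking the protein, possibly because of slight damage farther away. Both standards recognise only the expected appearance of success.

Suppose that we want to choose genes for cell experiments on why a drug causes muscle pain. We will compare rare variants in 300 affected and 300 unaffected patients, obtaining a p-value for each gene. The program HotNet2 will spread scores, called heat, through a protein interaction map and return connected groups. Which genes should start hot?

Once again, an audition precedes the real test, and a severe one will dismiss unimpressive but authentic candidates. Causal genes with middling evidence are the smudged tracks and overlooked flies. Require statistical significance, and they never reach the bench.

HotNet2's particular habit is to prune the list it is handed. That list must be lenient but brief: under 20 genes may not run, while 50 or 100 can return more impostors than causes. Bends in the local false discovery rate curve offer no stable boundary. Instead, accept mapped genes at a false discovery rate below 0.5, ten times the customary limit. When that yields fewer than 20, as it usually will, take the best 20. Set their heat to −log p and all other heat to zero.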